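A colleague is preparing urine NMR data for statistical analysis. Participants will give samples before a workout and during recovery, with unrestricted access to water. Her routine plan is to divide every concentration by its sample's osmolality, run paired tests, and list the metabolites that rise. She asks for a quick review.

The plan needs a check before the division. Any reading that stays put as urine thins will climb once divided, so halving osmolality falsely doubles it. She should confirm that each peak is quantifiable in dilute samples, then plot raw concentration against osmolality on log axes, looking for a slope near one. Removing broadly unreliable metabolites, and those with a narrow range unrelated to osmolality, should reduce the false hits. Real increases can look flat too, so a flat metabolite that tracks a pooled-urine dilution series merits a review of raw levels and timed excretion. I would approve division for those that pass.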